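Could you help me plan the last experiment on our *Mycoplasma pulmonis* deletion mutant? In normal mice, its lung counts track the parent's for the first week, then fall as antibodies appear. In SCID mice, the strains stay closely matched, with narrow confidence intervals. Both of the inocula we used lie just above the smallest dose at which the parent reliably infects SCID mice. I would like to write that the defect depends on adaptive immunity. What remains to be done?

Your reading is credible. Equal burdens can mislead when a generous inoculum lets a poor colonizer catch up in a permissive host, but your doses already sit near the parent's threshold in SCID mice. The timing in normal mice also fits, so you need no further titration.

Confirm at those doses in both hosts, with about ten fresh mice per group and a complemented mutant. Subtract mean log10 mutant burden from mean log10 parent burden in each host, test the strain-by-host interaction at each dose, and report both doses.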